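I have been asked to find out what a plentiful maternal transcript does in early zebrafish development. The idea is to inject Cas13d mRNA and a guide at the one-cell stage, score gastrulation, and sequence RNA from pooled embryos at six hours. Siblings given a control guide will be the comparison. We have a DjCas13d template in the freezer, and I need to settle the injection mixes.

I shouldn't let the freezer choose my enzyme. In plasmid-transfected 293FT and neuro-2A cells, aiming DjCas13d at an abundant RNA typically changes hundreds of other genes, even while rRNA looks fine. hfCas13d achieves much the same knockdown with far fewer changes. Not every lab gets that ranking, and for injected embryos it is only a reason to test. If it applies, I could blame stalled gastrulation on the wrong thing, and control-guide siblings wouldn't warn me.

I'll inject each enzyme with the same targeting spacer and, separately, a non-targeting one, always using its own direct repeat. Every mix gets untargeted mCherry mRNA. Across at least three clutches, I'll measure knockdown by qPCR and mCherry loss against the matching control at my six-hour endpoint.

Steady fluorescence won't prove specificity, so key findings also need a Cas13-free test, such as a maternal mutant. I'll proceed with hfCas13d if it depletes enough and dims mCherry no more than DjCas13d. Failing that, I'll sequence both sets and switch only if DjCas13d comes out better.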